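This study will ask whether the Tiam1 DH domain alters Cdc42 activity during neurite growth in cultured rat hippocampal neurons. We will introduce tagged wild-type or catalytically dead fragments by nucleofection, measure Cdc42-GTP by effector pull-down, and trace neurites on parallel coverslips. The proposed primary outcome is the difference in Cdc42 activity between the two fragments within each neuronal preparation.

Include a tag-only group in every preparation, and make it the reference for both fragments. A contrast between wild-type and dead domains conceals anything they both do, and the dead Tiam1 fragment itself produces thin, branched neurites in these neurons.

In PC12 cells, the corresponding dead βPIX fragment increases active Cdc42, probably because it relieves myosin II inhibition of endogenous exchange factors. That increase is not established for Tiam1 or primary neurons, and findings vary among laboratories, so we will test our cultures directly.

All three groups will share nucleofection and harvest times. We will calculate Cdc42-GTP divided by total Cdc42, and compare each fragment with the tag within each preparation. Neurite measurements will use the same reference. As a secondary outcome, we will immunoprecipitate endogenous Tiam1 with an antibody recognising a region outside its DH domain, then blot for Tiam1 and myosin IIB. Less myosin per recovered Tiam1 than in the tag group will be reported as reduced association.

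The dead fragment will enter the analysis as a treatment in its own right.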